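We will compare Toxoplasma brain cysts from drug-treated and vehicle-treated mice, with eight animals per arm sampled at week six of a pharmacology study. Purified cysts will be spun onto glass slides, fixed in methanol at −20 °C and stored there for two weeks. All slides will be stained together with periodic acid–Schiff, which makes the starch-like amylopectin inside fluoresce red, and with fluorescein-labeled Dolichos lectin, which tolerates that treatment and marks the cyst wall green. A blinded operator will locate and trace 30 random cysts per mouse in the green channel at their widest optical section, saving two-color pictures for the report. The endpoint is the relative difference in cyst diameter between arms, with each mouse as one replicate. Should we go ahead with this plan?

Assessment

The endpoint depends on a clear cyst outline and on both arms responding alike to preparation. Cold methanol dehydrates and precipitates material without cross-linking it, so two weeks of storage may not preserve the amount or distribution of amylopectin faithfully. That would matter if red intensity or granule pattern were being measured. Here cysts are both found and traced by their green wall, and the lectin tolerates the treatment, so an altered red signal would change neither selection nor diameter.

Spinning cysts onto glass can flatten them, and methanol can shrink them, so the diameters may differ from those in living brain. However, a shared proportional change cancels in the ratio between arms. A bias would require the drug to change deformability substantially, and nothing described suggests that. Identical storage, a single staining batch and tracing at the widest section keep the remaining handling effects comparable.

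Bright Schiff fluorescence could also leak into the green channel or absorb some fluorescein emission. The amylopectin lies inside the wall, though, while the measurement follows the outer boundary. Modest changes in brightness would move that boundary very little relative to a cyst tens of micrometers across, and blinding keeps judgments about the edge from favoring either arm.

Cyst sizes vary widely within a brain, and cysts from one animal are not independent. Measuring 30 at random reduces the standard error of each mouse's mean to less than a fifth of the spread within that mouse, and treating the mouse as the replicate avoids inflating the sample size. Eight animals per arm give about 80% power for a difference of 1.5 standard deviations between mice, which is reasonable for detecting a substantial drug effect.

None of these concerns is likely to distort the relative difference in diameter. The measurement rests on a wall marker that survives processing, with matched handling and the correct unit of replication, so the study can go ahead as planned with good confidence.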